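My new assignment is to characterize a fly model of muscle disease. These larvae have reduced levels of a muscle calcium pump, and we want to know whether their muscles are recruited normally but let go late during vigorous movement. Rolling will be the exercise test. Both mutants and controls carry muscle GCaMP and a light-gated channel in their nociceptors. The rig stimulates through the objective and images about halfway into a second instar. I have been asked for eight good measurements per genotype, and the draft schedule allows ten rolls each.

Ten rolls would give me only about two views of muscles letting go. At this depth I see either muscles contracting into the C-bend or muscles relaxing out of it. The odds are uneven because larvae roll toward the side receiving nociceptive input, and stimulation through the objective puts contraction in front of me around 80% of the time.

The trigger therefore matters most. I can keep it for recruitment, but eight relaxing views will cost about fifty rolls per genotype. The alternative is to drive the downstream Goro command neurons in both genotypes, since that can produce both views. I will start those crosses and run a pilot. The expected ratio has slender support, its explanation by a light gradient is unproven, and I cannot assume it holds in mutants or with Goro.

I will record at about 60 frames per second to resolve a normal turn of roughly 1.6 seconds. My scoring sheet needs separate columns for direction and phase, because an even clockwise share says nothing about phase coverage. I will report all counts before exclusions and compare genotypes within each view.

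To qualify as active, a muscle must get both brighter and shorter. I will follow several identifiable ones to see that ΔF/F increases as they approach the bend. For alignment I will use phase = (t − t0)/T, with t0 marking the centered ventral midline of a middle segment and T the interval to its next centering. I will also keep times in seconds, since normalizing could hide general slowing.

Onsets will come only from contracting views. I must not score disappearance into the bend as release, because the muscles simply blur together there.

Controls should show near-simultaneous activation of homologous muscles, a sequence running dorsally on one side and ventrally on the other, and mirrored patterns for opposite directions. Anything that stays dark goes down as undetected in that view.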